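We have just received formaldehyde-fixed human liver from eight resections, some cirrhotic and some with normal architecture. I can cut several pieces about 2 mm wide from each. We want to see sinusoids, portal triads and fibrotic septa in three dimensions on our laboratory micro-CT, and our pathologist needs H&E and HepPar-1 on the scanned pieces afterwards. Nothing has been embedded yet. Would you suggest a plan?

Hold most of the tissue back, because embedding everything could leave you with nearly featureless scans. Wax gives cellular detail in some labs and disappoints in others, especially with liver. Find out where you stand by giving one slim, unstained paraffin core a long scan with drift correction and phase retrieval, then comparing it with its own stained sections. Continue in wax if your structures are clear.

If they are not, freeze-dry, which roughly triples the density difference at tissue boundaries. Work out acid strength and timings on offcuts.

1. Acidify with acetic acid, leaving out eosin.
2. Wash with phosphate-buffered saline and then ultrapure water.
3. Dehydrate in ethanol, snap-freeze and dry to constant mass in an ethanol-compatible lyophiliser.
4. Secure each piece in a dry, sealed, thin-walled tube and scan with several voxels per sinusoid width.
5. Rehydrate, embed in paraffin and section.

Measure the pieces as you go, since they can lose a third of their length while largely retaining their architecture. Both your stains can survive, but the evidence is modest, so run an adjacent conventional control.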